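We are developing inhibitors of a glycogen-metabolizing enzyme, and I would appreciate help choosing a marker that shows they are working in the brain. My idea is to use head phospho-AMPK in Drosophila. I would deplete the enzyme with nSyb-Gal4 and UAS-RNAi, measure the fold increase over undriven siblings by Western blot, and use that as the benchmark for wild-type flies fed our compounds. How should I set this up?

Build the benchmark against flies in which nSyb-Gal4 drives a hairpin with no fly target. Such a hairpin can by itself produce something like a two- to threefold elevation of head phospho-AMPK. Your compound-fed flies would lack that contribution, so you could reject good inhibitors or adopt a marker unrelated to the enzyme. Undriven siblings, driver-only flies and another enzyme hairpin cannot rule this out.

Choose a GFP hairpin that shares your line's background, vector, format and insertion site. Culture it alongside the knockdown, both conventional controls, and two or three driven hairpins against genes unconnected to AMPK. Measure phospho-AMPK, total AMPK and tubulin on common gels.

Your benchmark is the normalized knockdown signal divided by the GFP-hairpin signal, tested directly and reported with a confidence interval. Also compare GFP with driver-only, since support for this artifact is slim and its size may depend on your conditions.

Adopt the marker only if depletion clearly outstrips the control hairpins and a mutant or neuronal CRISPR agrees. The feeding experiments involve no RNAi, so compare those flies with vehicle-fed animals.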